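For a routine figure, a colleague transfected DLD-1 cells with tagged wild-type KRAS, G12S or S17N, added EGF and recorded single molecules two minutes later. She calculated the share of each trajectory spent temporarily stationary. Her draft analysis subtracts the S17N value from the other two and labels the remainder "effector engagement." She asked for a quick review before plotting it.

Subtracting an inactive mutant is customary, but it assumes that only effectors hold KRAS still. Activators do too. S17N retains SOS1, which EGF leaves stationary about twice as much as BRAF. Probably for that reason, S17N can surpass both oncogenic and wild-type KRAS, making her differences negative.

She should plot unsubtracted values beside serum-starved wild-type, drop the effector label, and track both partners at two minutes. Since other groups' findings are mixed, she should also repeat the S17N measurement with and without SOS1 depletion.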